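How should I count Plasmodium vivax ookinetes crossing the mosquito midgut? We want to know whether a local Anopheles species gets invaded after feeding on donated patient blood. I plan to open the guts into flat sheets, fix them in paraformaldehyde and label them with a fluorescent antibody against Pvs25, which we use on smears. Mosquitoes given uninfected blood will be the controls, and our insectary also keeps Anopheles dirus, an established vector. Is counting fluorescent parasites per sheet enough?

Only once you have shown that the protocol reveals ookinetes inside the epithelium. In P. falciparum, the anti-Pfs25 antibody 32F71 misses ookinetes in paraformaldehyde-fixed sheets, so heavily infected guts look empty. Uninfected controls are equally blank and give no warning. That evidence comes from one protocol, the cause is unsettled, and your antibody needs its own test.

Feed A. dirus on the same infected blood. Put some through your exact protocol during invasion, alongside uninfected guts, and keep the rest for oocyst counts, using timings appropriate to P. vivax. Ookinetes stained within the epithelium, with blank controls, mean you can proceed. Blank sheets with plentiful oocysts mean detection failed. If both are blank, repeat the feed.

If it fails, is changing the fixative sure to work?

No. Another fixative or antibody is only worth trying, and must pass the same test.

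Until something passes, cut whole blood-fed guts into 2 µm serial sections and stain with Giemsa. Examine every section, follow each parasite so you count it once, and base your invasion counts on those inside the epithelium.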